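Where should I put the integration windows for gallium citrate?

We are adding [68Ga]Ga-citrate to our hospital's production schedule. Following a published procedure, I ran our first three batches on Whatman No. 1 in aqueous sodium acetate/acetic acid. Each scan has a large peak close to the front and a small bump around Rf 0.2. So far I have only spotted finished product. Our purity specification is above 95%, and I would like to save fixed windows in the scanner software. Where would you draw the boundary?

A radio-TLC trace records where activity ends up, so species that travel together appear as one peak. On paper in aqueous acetate, free 68Ga can divide between Rf 0.2 and about 0.95, where the citrate also runs. Your bump may therefore be only part of the impurity, and no boundary can recover the rest. The migrating fraction is not established, but if it were half, a 90% pure batch would read 95%.

Change the strips to iTLC-SG. Develop them in 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Expect free gallium near Rf 0.1 and product near 0.9.

Experience varies between labs, so first run generator eluate alone on both supports. An acceptable strip shows one peak near the origin and nothing in the product region. Put your boundary between the eluate and product peaks, around Rf 0.5. After background and decay correction, purity (%) = 100 × product counts / total counts.

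Also develop a second iTLC-SG strip in acid-citrate-dextrose solution A. The percentage remaining at its origin is colloid, which the acetate strip should already have counted as impurity.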